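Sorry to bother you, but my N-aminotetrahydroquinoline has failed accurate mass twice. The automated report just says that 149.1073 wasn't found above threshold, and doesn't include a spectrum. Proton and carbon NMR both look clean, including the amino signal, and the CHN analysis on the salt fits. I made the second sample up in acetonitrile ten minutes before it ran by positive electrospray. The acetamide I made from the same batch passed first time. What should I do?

Ask for the raw spectra from both runs before making another sample. Your NMR, CHN and acetamide together make a strong case that the compound is right. My best bet is that it gives an ion the software isn't looking for, because these hydrazines can oxidise very easily during electrospray. Acetylation suppresses that, which would explain why the amide passed.

Ask the operator to check these possibilities, in order:

1. Oxidation in the source would give [M+H−2H]⁺ at 147.0917, from net hydride loss, or the radical cation at 148.0995, and could leave 149.1073 below threshold. A fresh solution would not prevent this. If either is within 5 ppm, ask for the report to be reissued for that ion. A dehydrogenated impurity would also give exactly 147.0917, so quote it alongside your clean NMR. If you need to tell them apart, ask for LC-MS: coelution with a weak 149.1073 points to oxidation in the source, while a separate peak suggests another compound.
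2. The weak bond between the nitrogens may be breaking, giving 132.0808 by loss of ammonia or 133.0886 by loss of an amino radical. A lower cone or fragmentor voltage and a cooler source should help.
3. Traces of acetone in the vial or system may have formed the hydrazone, at 189.1386. Use a new vial and fresh solvent, and have the line flushed.
4. The signal may simply be too weak, especially if you submitted the salt, which may dissolve poorly in acetonitrile. You would see a small 149.1073 or only background. Also check that the scan starts low enough, and that the common phthalate background at 149.0233 isn't confusing the peak picking.

If it needs a rerun, dissolve the salt in a little water and dilute to about 10 µg/mL in 1:1 water and acetonitrile with 0.1% formic acid, which favours protonation, although 147.0917 may still dominate. Request a manual run from m/z 50 with gentle source settings and a reduced capillary voltage, and send the masses above with it.

Should that still give no intact ion, report the NMR and CHN data alongside the acetamide's accurate mass. Most journals accept elemental analysis in place of accurate mass, so this needn't hold up your chemistry.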